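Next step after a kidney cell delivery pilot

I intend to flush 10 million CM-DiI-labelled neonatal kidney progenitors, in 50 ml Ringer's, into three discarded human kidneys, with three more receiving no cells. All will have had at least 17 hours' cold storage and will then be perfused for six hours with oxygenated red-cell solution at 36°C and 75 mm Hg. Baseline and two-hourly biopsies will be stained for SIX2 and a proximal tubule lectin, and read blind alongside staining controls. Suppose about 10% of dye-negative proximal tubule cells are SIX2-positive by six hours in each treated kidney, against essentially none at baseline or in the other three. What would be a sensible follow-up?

Let's first ask whether cold storage followed by warm perfusion could switch on SIX2 by itself. Our untreated kidneys go through both and stay negative, as do the baseline biopsies. Donor differences would have to line up exactly with treatment, and a 50 ml flush is an implausible trigger. Perfusion may make the tubules responsive, but it doesn't explain the difference between groups.

Could we be counting infused progenitors that lost their dye? We added ten million cells to an organ with, roughly, billions of proximal tubule cells. If our biopsies are representative, 10% means hundreds of millions. Six hours allows little division or dye dilution, and the cells would also have to enter the epithelium and become lectin-positive. That doesn't hold up.

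So we can reasonably read this as the infusion inducing SIX2 in the donor's tubules, and go after the mechanism. We would expose cultured adult human proximal tubule cells to progenitors across a transwell, or to their conditioned medium, with plain medium and an unrelated cell type for comparison. We would measure SIX2 RNA and nuclear protein, then follow proliferation and injury recovery over several days, since SIX2 alone does not establish regeneration. Any active fraction could then go into paired perfused kidneys.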